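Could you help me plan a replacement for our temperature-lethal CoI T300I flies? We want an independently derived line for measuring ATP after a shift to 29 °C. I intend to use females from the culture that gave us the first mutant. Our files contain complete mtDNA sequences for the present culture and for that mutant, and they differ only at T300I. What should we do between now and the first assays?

Go ahead with females from that culture, and keep their mtDNA on the maternal side of every cross. That preserves the mitochondrial genome in which you already know the mutation is lethal.

Remakes go wrong when someone switches to a maternal line with proline at CoIII 109, which rescues T300I, in place of the leucine needed for lethality. Your files settle that question. The donor matches the lethal mutant everywhere outside the target, so it has the leucine, and there is nothing to gain from surveying other stocks or sequencing the donor again.

The rest is routine. Recover the mutants and keep them at 18–22 °C, where they are healthy. Sequence the target and make sure that each line has only mutant mtDNA. Put mutants and unmutated controls in the same nuclear background. When you first shift adults to 29 °C, keep a few vials for the ordinary survival check, expecting the mutants to die within five days, and collect your ATP samples before deaths begin. You can set up the donor females this week.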